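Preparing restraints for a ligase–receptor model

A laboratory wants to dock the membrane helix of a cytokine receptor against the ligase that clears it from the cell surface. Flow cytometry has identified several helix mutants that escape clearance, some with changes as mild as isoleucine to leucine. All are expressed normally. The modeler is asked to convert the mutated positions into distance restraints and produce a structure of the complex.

A substitution can block downregulation even when the original side chain contributes nothing to it, because the new residue may itself interfere. Mild chemistry and normal expression do not exclude this, and docking software will readily build an interface around mistaken restraints.

Before modeling, test whether the native helix is needed. Exchange the whole hydrophobic stretch for polyvaline of equal length, preserving its boundary anchors, flanking regions and cytoplasmic lysines. Verify comparable surface expression, without which the test is uninformative. From geometric mean staining with ligase (P), without ligase (M) and in receptor-negative cells (B), calculate susceptibility as 1 − (log P − log B)/(log M − log B). Use wild type and a resistant tail truncation as references.

If the featureless helix is still cleared, discard restraints on the replaced side chains, check any native valines with polyleucine, and scan both juxtamembrane regions. If it escapes, particularly while remaining sensitive to another ligase, restore candidate residues and look for partial rescue. Even rescuing residues supply only tentative restraints, since these assays cannot demonstrate contact.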